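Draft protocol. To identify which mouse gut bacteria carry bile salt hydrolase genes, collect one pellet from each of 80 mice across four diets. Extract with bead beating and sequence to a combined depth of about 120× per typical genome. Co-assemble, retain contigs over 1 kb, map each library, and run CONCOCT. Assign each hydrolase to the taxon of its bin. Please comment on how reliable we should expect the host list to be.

Comments. Each assignment will rest on a long row of very small measurements. Such rows differ considerably by chance even when they share a source, and logging them after adding an offset can distort the resemblance further.

Here the row is a contig's coverage across mice, averaging only 1.5×. CONCOCT fits Gaussian clusters to the transformed values, so a short hydrolase contig from a rare bacterium may land in another organism's bin. The list could then credit the wrong host and omit the true one. Not every lab finds this loss of accuracy, so measure it for your design.

Thinly spread reads can handicap a coverage-based binner, whereas a model of the counts themselves can profit from many samples. To keep all 80 mice:

1. Simulate a comparable community at 120×, split 5, 10, 20, 40 and 80 ways. Compare CONCOCT with a multinomial mixture such as MetaGen on precision and recall, and continue below if the mixture wins at 80.
2. Tabulate raw reads per contig per mouse.
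3. Initialize clusters hierarchically from the 10–30% of contigs with the most reads, using cosine distance.
4. Fit the mixture to convergence, choosing the cluster number by BIC.
5. Assign each contig to its most probable cluster, and check single-copy genes and taxonomic agreement before naming hosts.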